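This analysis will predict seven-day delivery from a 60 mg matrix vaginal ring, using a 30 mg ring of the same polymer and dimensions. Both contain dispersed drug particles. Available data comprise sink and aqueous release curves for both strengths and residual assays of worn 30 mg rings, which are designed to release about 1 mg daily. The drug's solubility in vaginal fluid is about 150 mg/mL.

Delivery can stop rising with loading when a poorly soluble drug saturates vaginal fluid, and each loading then needs its own slowing factor. Here, 0.5 mL could dissolve about 75 mg, far beyond a day's release, so that ceiling does not apply. We will use ordinary matrix scaling. Mean release from worn 30 mg rings, calculated as loading minus residue, will be multiplied by √(60/30), or about 1.41. We will compare that ratio with the bench curves, check that neither ring approaches depletion, and scale the confidence limits accordingly.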